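A yeast geneticist would naturally assume that a degradation tag does nothing until it is triggered. Yet put one on Dbf2-2, an already feeble kinase on which the cell depends, and the cell dies untriggered, probably from too little activity.

An assay developer might likewise trust a dye placed far from a peptide's binding motif. But the labelled peptide can drop out of solution, for reasons unknown. In both cases, an accessory has changed the thing it was put on.

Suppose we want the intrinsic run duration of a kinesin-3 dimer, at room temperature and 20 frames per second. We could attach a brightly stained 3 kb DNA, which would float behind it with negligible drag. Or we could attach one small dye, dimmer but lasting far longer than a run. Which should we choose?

Notice that we would watch a modified molecule and draw conclusions about the original, although added bulk can change a molecule's contacts. Our DNA is the accessory, and low drag is our comforting assumption.

Which way might it err? We need a fact from kinesin-1: this cargo can prolong its measured runs by roughly 35–50%, probably because slow diffusion permits rebinding too quick to see. We might similarly overrate kinesin-3, although that needs testing.

So choose the small dye. If you need the DNA's brightness, first image both forms together in separate colours, fit them with one duration cutoff, and report the DNA-free value alongside the other.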